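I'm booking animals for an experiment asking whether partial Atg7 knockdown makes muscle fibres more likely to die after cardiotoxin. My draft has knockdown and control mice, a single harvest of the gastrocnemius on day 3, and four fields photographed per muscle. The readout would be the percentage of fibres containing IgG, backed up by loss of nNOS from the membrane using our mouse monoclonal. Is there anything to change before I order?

Add a harvest around day 6, plus uninjured controls for both groups. With autophagy reduced, injury can let IgG into large tracts of fibres that seem to recover. nNOS also leaves their membranes, so both your readouts could agree while badly overstating death. This rests on limited evidence from a different model, so test it in yours.

1. Replace the four fields with complete cross-sections, labelled for IgG, laminin and nuclei, with serial H&E. Uptake can spread well beyond the lesion.
2. Calibrate intensity and fibre size against each group's uninjured tissue.
3. Working blind, split the positives. Normally sized and shaped fibres with peripheral nuclei and no neighbouring infiltrate are leaky. Those engulfed or invaded by cells, often small or misshapen, are necrotic.
4. Divide each count by total fibres and multiply by 100, recording uncertain and regenerating fibres separately.
5. At the later harvest, look for full-sized, IgG-free fibres with peripheral nuclei in the matching territory. Small fibres with central nuclei and embryonic myosin would instead mean death and regeneration.

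Order non-mouse primaries too, or endogenous IgG will masquerade as internalised nNOS.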